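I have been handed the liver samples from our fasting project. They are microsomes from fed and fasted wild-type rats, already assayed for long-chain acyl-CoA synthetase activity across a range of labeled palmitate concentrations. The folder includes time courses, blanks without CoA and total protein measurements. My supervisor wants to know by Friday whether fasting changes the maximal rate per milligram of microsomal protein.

A smooth saturation curve can come from a synthetase working far below its native rate. With human ACSL6, a short tag on the C-terminus can cost roughly ninety percent of the activity per enzyme relative to one on the N-terminus, probably by hindering closure of the catalytic site. If these were recombinant samples, I would want the tag at the front and the last residue left free.

But these enzymes came from the rats' own unmodified genes. Nothing has been added to either end, so the ordinary analysis is right.

I will keep the linear time points below 20% conversion, subtract the blanks and divide by microsomal protein. Then I will fit apparent Vmax and Km for each animal and compare the groups. The result describes all the palmitate-activating enzymes in the microsomes together, which suits the question.

For the discussion, I won't treat published C-terminal fusions as native benchmarks. Reports of the tag effect are inconsistent, so I will check whether any paper I cite included an untagged control. That need not delay Friday's answer.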